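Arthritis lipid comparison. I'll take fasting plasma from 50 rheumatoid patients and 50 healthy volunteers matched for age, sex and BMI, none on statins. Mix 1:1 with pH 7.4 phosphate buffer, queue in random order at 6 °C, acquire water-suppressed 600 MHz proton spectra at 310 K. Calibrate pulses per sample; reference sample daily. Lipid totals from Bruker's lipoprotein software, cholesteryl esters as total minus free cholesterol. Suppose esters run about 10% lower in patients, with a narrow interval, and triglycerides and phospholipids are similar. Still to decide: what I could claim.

Lipids in intact lipoproteins give overlapping methyl and methylene signals whose positions and shapes vary with particle size and composition. Bruker's software converts these into concentrations using regression models calibrated against ultracentrifugation and chemical assays. Total and free cholesterol are therefore model estimates, and their difference estimates the cholesterol carried as esters.

Could bias in those estimates produce my result? Another platform might give somewhat different absolute concentrations, but both groups share the same buffer, temperature, spectrometer and model. A proportional bias cancels in their ratio, and a constant offset cancels in their difference. To create a 10% gap, the error would have to differ between patients and controls. Esters make up roughly 70% of plasma cholesterol, so this is a sizeable change in a major component, and the subtraction is not a small difference between nearly equal numbers. Similar triglycerides and phospholipids also give little reason to suspect particles unusual enough to defeat the calibration. Random order, pulse calibration and the daily reference cover drift and time in the queue. The comparison stands.

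I can claim that fasting plasma esterified cholesterol, estimated by NMR, is about 10% lower in these rheumatoid arthritis patients than in healthy volunteers matched for age, sex and BMI, with neither group taking statins. Triglycerides and phospholipids show no comparable difference, so the pattern is not a general lowering of plasma lipids. This is an association with having rheumatoid arthritis, as the design doesn't test cause.

I'll report the group means, the percentage difference and its confidence interval, with total and free cholesterol alongside and intervals for the other two lipid classes. The methods will name the software version and state that esters were calculated by subtraction and expressed as cholesterol equivalents.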